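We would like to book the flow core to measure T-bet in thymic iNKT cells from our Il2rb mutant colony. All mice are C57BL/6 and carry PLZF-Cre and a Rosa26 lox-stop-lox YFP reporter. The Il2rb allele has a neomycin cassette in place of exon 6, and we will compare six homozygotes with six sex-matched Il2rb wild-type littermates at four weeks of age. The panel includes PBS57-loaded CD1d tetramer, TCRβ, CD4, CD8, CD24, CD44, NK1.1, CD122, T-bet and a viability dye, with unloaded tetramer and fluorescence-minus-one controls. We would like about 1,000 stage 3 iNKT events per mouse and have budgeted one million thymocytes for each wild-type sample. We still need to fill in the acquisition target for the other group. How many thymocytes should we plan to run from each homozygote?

One million wild-type thymocytes will give 1,000 stage 3 events if those cells make up 0.1% of the thymus, which seems reasonable at four weeks. I would not carry that frequency over to the homozygotes. CD122 is needed for the IL-15 signal that supports stage 3 maturation and survival, so I expect a severe loss, perhaps tenfold or more.

PLZF-Cre might suggest a deletion confined to certain lineages, but a neomycin cassette replacing exon 6 is a germline disruption, and the Cre only switches on YFP. These mice should therefore also have defective regulatory T cells, and by four weeks they may be developing autoimmunity and losing double-positive thymocytes. That loss would raise the iNKT percentage without adding a single iNKT cell. It could reduce the number of events needed, while also leaving far fewer cells to run.

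I also wonder what will land in such a sparse gate. Activated conventional T cells in these mice will be CD44 high, and a few that stick to tetramer and express NK1.1 could pass for stage 3 cells, complete with T-bet. Your unloaded tetramer and viability dye address this, as long as the control is run deeply enough to reveal rare events. The C57BL/6 background rules out a strain that simply lacks NK1.1 staining. However, NK1.1 expression itself depends on T-bet, so the remaining stage 3 cells may look fairly normal because the most affected cells never entered the gate. Your panel already lets you see those in stage 2.

A tenfold to twentyfold fall in frequency would call for 10 to 20 million cells. I would enter 20 million thymocytes per homozygote, or the whole available sample if the thymus yields less, which is about 35 minutes per mouse at 10,000 events per second. Count each thymus so that you can report absolute numbers, and run a pooled mutant unloaded control to comparable depth. I am fairly sure that one million is too few to book, but the size of the deficit is an estimate, and some homozygotes may not supply 1,000 events at all.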